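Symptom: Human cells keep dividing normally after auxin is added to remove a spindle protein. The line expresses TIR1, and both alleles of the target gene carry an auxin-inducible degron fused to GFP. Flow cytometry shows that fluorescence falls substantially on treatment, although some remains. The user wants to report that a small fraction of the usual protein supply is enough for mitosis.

Measure the protein against the untagged parental line before making that claim. A knock-in can change RNA or protein abundance without auxin, and GFP cannot reveal the shift because the parent has none. The fluorescence drop tells you only how far the protein fell from the edited line's own starting point.

Run the parent and independent tagged clones with and without auxin, in at least three biological replicates. Score mitosis in every condition, and blot samples matched for cell-cycle stage with an antibody that recognises the tagged and native forms equally. Check that auxin leaves the parent unaffected.

Using loading-corrected signals, divide untreated tagged by untreated parent, then multiply by the fraction that survives auxin. A doubled baseline with 40% surviving would leave 80% of normal, whereas a halved baseline would leave 20%. You cannot safely predict the direction or size of the shift from other genes.

If the remainder is near the parental level, normal mitosis is uninformative, so deepen the depletion or use conditional deletion. Without parental data, report only the decrease within the tagged line.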